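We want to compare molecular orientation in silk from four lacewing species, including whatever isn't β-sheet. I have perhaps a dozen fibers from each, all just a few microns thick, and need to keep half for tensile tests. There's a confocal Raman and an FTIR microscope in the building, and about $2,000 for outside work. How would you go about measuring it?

I would use polarized transmission FTIR as the main measurement, Raman as a cross-check, and the money for X-ray diffraction. Raman handles thin fibers and β-sheet well, but overlapping helical and disordered bands can look isotropic even when chains are aligned.

Set aside the tensile fibers first. Mount the other six per species across small open frames, straight but unstretched. This matters especially for egg stalks, whose cross-β structure converts to parallel-β when pulled.

- For FTIR, start with a cooled MCT detector, an aperture of about 10 × 50 µm along the fiber, 4 cm⁻¹ resolution and 512 scans. Take a background at each polarization. Aligned α-helices absorb more along the fiber near 1655 cm⁻¹ and across it near 1545. The sheet band near 1625 is stronger along the fiber for cross-β and across it for axial strands.
- For Raman, use a 100× objective and 785 or 633 nm light, starting at 1 to 2 mW and covering at least 1150 to 1750 cm⁻¹. Measure three spots per fiber with polarizer and analyzer both along, then both across, the axis. Repeat the first spectrum to check for damage, and don't normalize the polarizations separately. If a silk contains aligned α- and 3₁-helices together, their opposite amide I polarizations can cancel, in FTIR too. So also fit the helical bands near 1266, 1416 and 1241 (which includes sheet), and report the helices as consistent with random only if these are isotropic as well.
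- For diffraction, ask about mail-in synchrotron microbeam work on two or three of the same fibers per species. Academic access is often free, and a laboratory source will struggle with so little material. A meridional reflection near 0.51 nm supports aligned coiled coils.

Try one fiber first, because fibers narrower than the infrared wavelength give weak, sometimes distorted bands. If the signal is poor, lay several side by side. If that fails, spend the money on synchrotron FTIR or polarized optical photothermal infrared instead.

Compare dichroic ratios band by band at the same humidity, treating each fiber as one replicate, ideally from different individuals. Also measure diameter and birefringence on every fiber, including the tensile ones. It is nondestructive and lets you relate overall orientation directly to each fiber's modulus.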